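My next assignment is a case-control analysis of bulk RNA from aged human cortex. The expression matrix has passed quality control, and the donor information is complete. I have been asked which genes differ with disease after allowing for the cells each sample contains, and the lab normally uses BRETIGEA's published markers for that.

The standard move would be to adjust for every listed type, but that trusts an oligodendrocyte progenitor (OPC) score built from nearly unrelated genes. I'll default to the other five and let my data confirm it.

For each type's best 100 markers, I need the median gene-to-gene correlation. Something near 0.1 counts against inclusion, whereas 0.4 or more is reassuring, though neither is a firm threshold. Next I'll sample 50 of the best 500 markers (25 of 250 for OPCs) 100 times and correlate the resulting estimates. Incoherent, unstable types stay out.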